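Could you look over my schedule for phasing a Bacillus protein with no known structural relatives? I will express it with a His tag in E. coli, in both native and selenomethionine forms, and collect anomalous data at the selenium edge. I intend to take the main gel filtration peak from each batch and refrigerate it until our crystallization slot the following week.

Move purification to the day of your slot. For both forms, collect monomer and any dimer separately, concentrate them and screen each at once. One tagged bacterial protein reportedly crystallizes only from its initially small dimer pool, and refrigeration enlarges that peak while hindering crystallization. If yours is similar, your schedule could miss the crystals.

Should you later want extra dimer, refrigerate a small sample for three days, separate it and immediately repeat a reliable hit at matching concentration. Age more only if it equals fresh dimer. Otherwise, grow another culture.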